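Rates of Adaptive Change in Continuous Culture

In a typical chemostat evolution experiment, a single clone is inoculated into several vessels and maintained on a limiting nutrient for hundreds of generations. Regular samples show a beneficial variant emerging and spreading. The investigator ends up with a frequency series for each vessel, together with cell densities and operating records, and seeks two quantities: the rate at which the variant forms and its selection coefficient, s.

Both should be inferred with a stochastic model that follows the culture from inoculation, tracking nutrient concentration, division, washout and mutation, including rival beneficial mutations. Simulate widely across rates and selection coefficients, train a posterior estimator on the output, and apply it to each vessel.

The familiar shortcut, a Wright–Fisher population of equivalent effective size, appears adequate under weak selection, around s = 0.001. Around s = 0.1, it still finds s, but its rate is some three to five times too large and its credible region misses the true value. Because the inflated rate offsets errors in sweep timing, close fits and concordant fitness assays offer no protection.

Anyone using the shortcut should first apply it to simulated chemostat data with known parameters near the experimental estimates. Check how often its intervals cover the truth, compute B = estimated rate/true rate, and divide the experimental rate by B. Few conditions have been examined, so determine B afresh for each selection strength and culture regime. Either route yields a rate that depends on the chemostat model's assumptions.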